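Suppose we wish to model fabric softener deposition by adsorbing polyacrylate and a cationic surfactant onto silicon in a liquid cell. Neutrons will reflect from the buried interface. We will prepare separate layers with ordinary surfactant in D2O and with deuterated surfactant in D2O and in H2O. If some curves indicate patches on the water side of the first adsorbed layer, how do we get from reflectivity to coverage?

A patchy layer's scattering length density differs from the water's by

Δρ = φs(ρs − ρw) + φp(ρp − ρw),

where φ denotes volume fraction, ρ denotes scattering length density, and s, p and w denote surfactant, polymer and water.

Sharing φs assumes that separately prepared layers are identical. Also, when deuterated surfactant nearly matches D2O, the first term almost vanishes, so inferred coverage depends on the polymer model.

Either point might explain why spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m show no resolved patches with deuterated surfactant on D2O, although two other combinations jointly fit roughly 40%. If that carries over to silicon, shared coverage would impose unsupported patches.

Therefore, compare shared φs with fits freeing one curve at a time, zero included. If freeing clearly helps, vary the second term through plausible polymer profiles and proton exchange fractions. Keep sharing if that removes the misfit. Otherwise, try separating only that curve, calling zero "no structures resolved."

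Light barely distinguishes the surfactant isotopes, so ellipsometry provides an independent test. Claim an isotope effect only if time-averaged signals from identically prepared repeats, each minus its bare-cell baseline, reproducibly show the predicted shift.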